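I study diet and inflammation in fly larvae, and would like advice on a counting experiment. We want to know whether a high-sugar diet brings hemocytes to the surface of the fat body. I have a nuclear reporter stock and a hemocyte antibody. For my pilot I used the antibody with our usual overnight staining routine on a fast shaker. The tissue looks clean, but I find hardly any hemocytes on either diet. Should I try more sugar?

Keep the diet for now, because your staining routine may have stripped the cells. Washing decides which surface hemocytes remain. Too much removes nearly all of them, while none leaves a fluctuating crowd of casual passengers.

1. Switch to the reporter, and fix in 4% paraformaldehyde for 30 minutes at room temperature.
2. Prepare normally fed controls and a condition known to recruit to fat body.
3. Mount some of each after zero, one, two, three, four and five 10-minute washes in PBS with 0.1% Tween-20, using slow rotation. Include your complete antibody routine, counting every agitated incubation.
4. Plot the counts and find where controls settle at a few cells while positives keep more. Expect controls to shed more, since differential retention is what reveals recruitment.
5. Compare diets in new larvae under those conditions, reporting wash-resistant cells with the number, duration and agitation of washes.

Three or four washes is the starting point for imaginal discs. Even there, findings vary among labs, so check that fat body has such a window. Cells lodged inside the tissue may behave differently.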